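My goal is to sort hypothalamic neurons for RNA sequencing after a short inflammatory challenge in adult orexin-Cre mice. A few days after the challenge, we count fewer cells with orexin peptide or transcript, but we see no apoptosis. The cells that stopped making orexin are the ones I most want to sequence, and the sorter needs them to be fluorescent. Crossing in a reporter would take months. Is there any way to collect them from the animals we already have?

There may be, because a neuron can test negative for orexin yet still contain working Cre. Support for this comes from small groups of newborn mice, so verify it in your adults. On the planned injection day, fix challenged and untreated animals and stain for Cre, pairing it with orexin peptide and transcript on separate sections. Look for similar Cre-positive totals but proportionally more orexin-negative cells among them after the challenge. If you find that, inject a fast Cre-dependent herpes simplex reporter at that same interval and sort three days later. Otherwise, inject sooner.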